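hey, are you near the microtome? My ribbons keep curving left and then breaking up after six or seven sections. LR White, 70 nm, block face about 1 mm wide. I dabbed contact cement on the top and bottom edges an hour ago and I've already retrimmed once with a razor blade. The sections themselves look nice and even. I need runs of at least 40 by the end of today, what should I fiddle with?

Your top and bottom edges most likely aren't quite parallel, so each section is a slight wedge and the ribbon bends until a joint opens. Ribbons curve toward the shorter side, so the end of the face producing the left side of the ribbon is too short. Take a sliver off the taller end until the edges match. Use a diamond trimming knife if you can borrow one, cutting both edges about 50 to 100 µm deep. Otherwise, use a fresh, degreased razor blade and one clean stroke per edge, since ragged edges also join poorly.

Then reglue, because any retrimming after gluing will have removed the cement. Thin it roughly 1:2 with xylene, brush a thin coat on the top and bottom sloping sides, and give it 15 to 30 minutes to dry. Any that gets on the face will come off with the first few sections. Realign so the bottom edge is parallel to the knife, and keep the water level or slightly concave. Your sections are even, so leave the speed and thickness alone.

Now cut ten as a test. If they still curve and look wedge shaped, correct the trim again. If they curve despite parallel edges, move to a fresh stretch of knife, since a dull patch can compress one side more. If they run straight but separate, add another thin coat of glue and shield the boat from drafts.

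While trimming, check that the run will fit your boat. Forty sections from a face 1 mm tall make a 40 mm ribbon, so bring the height down to 0.3 to 0.5 mm if your tissue allows.

If it's still misbehaving by midafternoon, cut shorter ribbons and line them up in order on one coverslip with an eyelash. A trapezoid face keeps their orientation obvious, and you'll still have 40 consecutive sections as long as you lose none at the breaks.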